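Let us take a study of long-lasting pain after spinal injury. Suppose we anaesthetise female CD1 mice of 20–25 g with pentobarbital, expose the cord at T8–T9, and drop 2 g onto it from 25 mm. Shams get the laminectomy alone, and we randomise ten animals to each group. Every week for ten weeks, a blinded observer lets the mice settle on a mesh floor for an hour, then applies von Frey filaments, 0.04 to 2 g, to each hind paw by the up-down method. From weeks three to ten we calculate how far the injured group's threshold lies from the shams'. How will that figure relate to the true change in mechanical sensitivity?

The up-down method estimates the force at which a paw withdraws half the time, so we need a mouse that can rest its paw on the mesh and lift it. That movement is organised in the lumbar cord, below our T8–T9 lesion, and its motor neurons are spared.

We might wonder whether hind limb weakness would distort the reading. It would if the mice were still dragging their paws or unable to bear weight, but 2 g falling 25 mm gives a mild to moderate contusion. We expect the main deficit in the first week or two, with weight support and plantar placement generally back by week three, when our comparison begins. Lingering clumsiness does not prevent a brisk withdrawal, and slight weakness would tend to raise thresholds, so it would not create apparent hypersensitivity.

Shams share the anaesthesia, surgery and repeated testing, and our observer is blinded. We can therefore expect the difference to follow the true change in mechanical sensitivity, in direction and approximate size, with lower thresholds in injured mice indicating hypersensitivity.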